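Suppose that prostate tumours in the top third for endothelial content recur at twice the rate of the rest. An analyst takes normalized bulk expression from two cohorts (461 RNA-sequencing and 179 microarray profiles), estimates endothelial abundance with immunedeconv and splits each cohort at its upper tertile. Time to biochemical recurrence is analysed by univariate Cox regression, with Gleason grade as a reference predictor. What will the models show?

Let's put the sizes on the board. The splits give us about 154 against 307 patients in the sequencing cohort, and 60 against 119 in the microarray cohort. Before fitting anything, we need to know whether the algorithm puts the right tumours in the top third.

Endothelium makes up roughly a few percent of the tissue, and the methods in immunedeconv that estimate it use different markers and assumptions. Could we be ranking an algorithm's quirks? Endothelial transcripts such as VWF and CDH5 are distinctive and usually well detected, and at this abundance they are unlikely to saturate an array. We also need only ranks within each cohort, so errors of scale drop out. Some tumours will cross the cutoff by mistake. If a fifth of our high group is misplaced, we compare rates of roughly 1.8 and 1.1, giving about 1.6. Erasing the association would take nearly random ranking, which is unlikely. A second method would be an easy check.

What could run short is recurrences. If we assume, roughly, that a fifth to a quarter of patients recur, we have about 100 events in the larger cohort and 40 in the smaller, divided nearly equally between high and low groups. The standard errors of the log hazard ratio are then about 0.20 and 0.32, against a signal of 0.69. For an estimate of 2, that gives 95% intervals of roughly 1.35 to 3.0 and 1.1 to 3.7.

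So we expect earlier recurrence in the endothelial-high group in both cohorts, with hazard ratios near 2 or somewhat below. The larger cohort should be clearly significant, while the smaller could be borderline. Higher Gleason grade should also predict recurrence, probably more strongly. Because the models are univariate, they won't tell us whether endothelial content adds information beyond grade.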